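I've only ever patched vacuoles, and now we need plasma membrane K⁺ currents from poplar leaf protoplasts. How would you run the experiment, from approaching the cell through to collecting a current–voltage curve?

I'd use whole-cell recording. The pipette now holds the cytosolic solution, and the command voltage is the membrane potential, so drop any vacuolar sign inversion.

1. Start with a bath of (in mM) 30 K-gluconate, 10 CaCl₂ and 10 MES, pH 5.6, and an internal of 150 K-gluconate, 2 MgCl₂, 5 EGTA, 2 MgATP and 10 HEPES, pH 7.2. Match both to your isolation medium with sorbitol, and ground through an agar bridge.
2. Choose a smooth, round protoplast within a few hours of isolation, before the wall regrows. Approach with a polished 5–10 MΩ pipette under slight positive pressure, and zero the offset.
3. Touch, release pressure, and suck gently. A gigaseal can take several minutes, much longer than on vacuoles.
4. Cancel pipette capacitance, hold at −50 mV, and break in with brief suction or a zap. Compensate capacitance and about 70% of series resistance, then wait five minutes.
5. Apply two-second steps from −180 to +80 mV in 20 mV increments, ten seconds apart. Leave P/N subtraction off.
6. Plot steady-state current per picofarad against voltage, corrected for the junction potential.

Tail currents reversing near −40 mV and block by 10–20 mM TEA support K⁺ selectivity. If inward currents are tiny, raise bath K⁺ to 100 mM. If seals won't form, digest a little longer, since residual wall is the usual obstacle.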